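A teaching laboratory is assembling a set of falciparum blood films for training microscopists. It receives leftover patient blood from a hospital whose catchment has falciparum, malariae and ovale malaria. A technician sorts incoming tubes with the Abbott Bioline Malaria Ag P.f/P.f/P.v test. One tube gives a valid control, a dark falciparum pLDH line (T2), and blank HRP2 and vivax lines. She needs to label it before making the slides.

Question 1. What should she write on the tube, and why?

Answer. She should write "malaria positive, species unresolved" and hold its slides outside the falciparum set. T2 can also detect pLDH from P. malariae and P. ovale, and both appear typically to give exactly this result. Writing "presumed falciparum" risks teaching trainees the wrong parasite's appearance.

Question 2. Falciparum is the commonest species, and the line is dark. Doesn't that make falciparum a safe guess?

Answer. It does not. Falciparum normally shows the HRP2 line as well, so unless deletions are common, few of its infections look like this. Rarer species that usually give the pattern can outnumber them. Darkness cannot decide the matter either, because a moderate malariae infection can produce a heavier line than a dense falciparum one.

Question 3. How can she settle the label and check her sorting procedure?

Answer. She should obtain four-species PCR or an expert microscopist's reading, and notify the hospital of any ovale, which can relapse. Evidence for the cross-reaction is sparse and varies by laboratory, so she should log each tube's lines beside its confirmed species to see how her own kits behave.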